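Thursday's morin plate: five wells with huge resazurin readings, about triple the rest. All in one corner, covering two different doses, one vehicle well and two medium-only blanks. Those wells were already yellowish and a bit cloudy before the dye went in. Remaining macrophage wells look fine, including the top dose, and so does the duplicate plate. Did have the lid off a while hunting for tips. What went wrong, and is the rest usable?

That's almost certainly microbial contamination, probably bacteria that landed while the lid was off. Microbes cloud and acidify medium and reduce resazurin, and the affected blanks rule out morin or macrophages as the cause. The rest should be usable.

1. Exclude all five wells and record why.
2. Check their neighbours for microbes under the microscope if you still have the plate, and for raised readings against the duplicate.
3. Recalculate using only clean blanks and vehicle wells. If the curve matches the duplicate, keep it. If too few controls remain, rely on the duplicate and repeat with your next run.

Discard the plate sealed, and stock the hood with tips before starting. If it recurs, incubate some medium alone for two or three days to check the bottle.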